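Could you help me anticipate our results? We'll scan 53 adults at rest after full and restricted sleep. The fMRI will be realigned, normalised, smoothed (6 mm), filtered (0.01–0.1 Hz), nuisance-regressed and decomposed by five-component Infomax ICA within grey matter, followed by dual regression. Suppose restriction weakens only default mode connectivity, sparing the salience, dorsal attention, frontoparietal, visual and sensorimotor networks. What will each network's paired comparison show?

Let's follow the weakened default mode signal through the pipeline. It lies mostly in grey matter and within 0.01–0.1 Hz, so masking and filtering should preserve it, and 6 mm smoothing only blurs its borders.

Then we reach ICA with six networks and five components. At least one network must be merged, split among others or discarded, and any residual artefact that claims a component makes the shortage worse. Visual and sensorimotor networks may combine, as may salience, dorsal attention and frontoparietal networks. Default mode regions may also share a component with frontoparietal regions, or with attention regions at opposite sign.

Dual regression cannot undo this, because it returns one time course and map per component. If the default mode shares a component, its change is diluted and can alter the loadings of spared regions, which we might then label as a second affected network.

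So we won't get six network comparisons. We'll get five component comparisons, most likely with a decrease in the default-mode-like component and little change elsewhere, but some nulls will describe mixtures and cannot establish that each network was spared. We should use roughly 20–30 components and confirm that all six networks are represented before testing, or run dual regression with predefined templates. Then we'd expect a default mode decrease and no systematic change in the other five.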